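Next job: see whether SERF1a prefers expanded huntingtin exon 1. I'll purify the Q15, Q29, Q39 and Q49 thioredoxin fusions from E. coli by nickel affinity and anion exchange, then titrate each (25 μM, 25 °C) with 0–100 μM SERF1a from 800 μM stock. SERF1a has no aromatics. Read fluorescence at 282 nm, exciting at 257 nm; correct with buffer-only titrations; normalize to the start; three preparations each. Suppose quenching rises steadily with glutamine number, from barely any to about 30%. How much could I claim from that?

I first want to know what is emitting. These wavelengths select mainly phenylalanine, which occurs both in huntingtin's N-terminal segment and in thioredoxin. Water's Raman band also falls near 282 nm with this excitation, so the buffer background needs subtracting before normalising. A constant background would mostly shrink the apparent quenching, though, and would hardly create an orderly dependence on glutamine number.

Could adding SERF1a lower the signal without an interaction? Reaching 100 μM from 800 μM stock dilutes the sample by 12.5%, which the buffer titration corrects. SERF1a should absorb very little here, although any nucleic acid contaminant would. But that filtering would affect all four fusions about equally, as would simple binding to thioredoxin. Q15 has the same tag and the same fluorophores and barely responds, so I can put those shared effects at close to zero, well short of 30%.

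What does vary with length is the tendency to assemble. Longer fusions might contain more oligomers, or SERF1a might promote their aggregation, and equal binding could also produce unequal quenching in different conformations. Thioredoxin keeps these proteins reasonably soluble over a short titration, and the buffer runs cover spontaneous drift, so I doubt that simple protein loss explains the series. I would still use fresh, spun samples and check the endpoint for scattering. These possibilities chiefly limit how literally I can translate amplitude into affinity.

I would claim that SERF1a interacts with huntingtin exon 1 fusions in a polyglutamine-length-dependent way, supporting a preference for the expanded forms under these conditions. I would not read 30% quenching as 30% bound, or conclude that SERF1a touches the glutamines directly or never binds Q15. A numerical affinity preference would need curves approaching saturation, fitted with ligand depletion because the fusion is at 25 μM, and ideally confirmation by an independent method such as calorimetry.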